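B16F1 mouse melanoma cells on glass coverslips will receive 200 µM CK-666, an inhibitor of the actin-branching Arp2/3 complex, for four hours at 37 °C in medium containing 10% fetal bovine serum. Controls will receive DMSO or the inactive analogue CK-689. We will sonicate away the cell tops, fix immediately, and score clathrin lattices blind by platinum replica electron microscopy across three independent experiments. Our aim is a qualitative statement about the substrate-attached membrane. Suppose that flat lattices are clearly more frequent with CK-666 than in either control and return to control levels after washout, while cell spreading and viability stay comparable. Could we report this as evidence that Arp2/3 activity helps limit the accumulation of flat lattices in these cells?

CK-666 holds the Arp2/3 complex in its inactive conformation and inhibits the purified protein at low micromolar concentrations. Four hours at 200 µM in living cells leaves more room for unrelated effects, although serum may bind some compound and lower the free dose. Too little free drug would weaken a response, so it cannot explain a clear increase. Solvent effects and general chemical stress are addressed by DMSO and CK-689, while recovery after washout and comparable viability argue against lasting damage.

B16F1 cells depend on branched actin for their lamellipodia, so treatment could cause retraction and crowd existing lattices into a smaller footprint. That explanation requires an appreciable loss of attached area, which comparable spreading makes unlikely. Serum also supplies vitronectin, which supports flat lattices through integrin adhesion, but every group receives the same serum. If inhibition favors lattices by altering adhesion or membrane tension, that is still a consequence of reduced Arp2/3 activity, and the proposed wording allows an indirect route.

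Sonication could introduce a bias because a weakened cortex may tear differently or leave clathrin more exposed. However, flat lattices lie against the attached membrane, their honeycomb is distinctive, and they are generally recognizable through the filaments that remain after unroofing. Losing more curved pits would not create additional flat lattices on that membrane. Immediate fixation limits rearrangement, and blind scoring across three experiments guards against observer bias and one unusual preparation. A preparation artifact is therefore unlikely to account for a clear increase. The method samples only the attached surface, which is also the only surface the claim concerns.

The supposed result would support the statement with good confidence. It would not distinguish faster formation from slower invagination or removal, but limiting accumulation covers all of these. The work can go ahead as planned, and that outcome can be reported as evidence that Arp2/3 activity helps limit the accumulation of flat clathrin lattices on the substrate-attached membrane of these cells.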